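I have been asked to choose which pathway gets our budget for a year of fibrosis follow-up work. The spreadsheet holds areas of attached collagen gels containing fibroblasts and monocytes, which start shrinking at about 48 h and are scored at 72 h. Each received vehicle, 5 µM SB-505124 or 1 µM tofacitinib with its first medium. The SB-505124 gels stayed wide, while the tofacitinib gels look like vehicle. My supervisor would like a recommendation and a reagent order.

I can keep TGF-β on the shortlist, but I cannot drop JAK yet. The drug went in two days before anything moved. In these co-cultures, tofacitinib can fail at setup yet largely prevent contraction when first given at 24 h. TGF-β receptor blockade behaves the opposite way, so this schedule favors it.

Before ordering, I need gels that spend their first day drug-free. I will run vehicle, 0 h and 24 h arms in triplicate per donor, adding tofacitinib to 1 µM in the existing medium and matching vehicle at both times. Fibroblast-only gels and early SB-505124 will be my controls. Daily redosing might not substitute, because early exposure itself could change the cells.

At 72 h, I will calculate 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means, with delayed drug versus vehicle deciding the matter. Daily scans must show that dosing preceded contraction. The best hour is poorly established, so before dropping JAK I would confirm phospho-STAT3 suppression in parallel gels and try neighboring times.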